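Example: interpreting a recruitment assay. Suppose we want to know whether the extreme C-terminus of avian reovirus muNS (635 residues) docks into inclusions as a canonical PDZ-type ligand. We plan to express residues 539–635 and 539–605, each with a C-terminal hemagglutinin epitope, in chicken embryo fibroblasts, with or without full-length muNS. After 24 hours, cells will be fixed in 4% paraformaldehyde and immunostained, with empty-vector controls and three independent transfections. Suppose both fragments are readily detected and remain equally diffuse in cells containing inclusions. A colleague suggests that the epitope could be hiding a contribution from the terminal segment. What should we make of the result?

My first instinct is that the epitope should cancel, since both fragments carry it and differ only in residues 606–635. But that requires the tag to affect both equally, so I need to consider what the proposed interaction recognizes.

A canonical PDZ-type ligand binds through its last few side chains and its free terminal carboxylate. Fusing hemagglutinin to residue 635 turns that carboxylate into a peptide bond and makes the native terminus internal. The shorter fragment lacks the candidate ligand through deletion, while the longer one loses it through tagging. Both now end in the same epitope. This is no small steric penalty, since it removes a defining feature of the binding mode and would be expected to largely abolish it. Ready detection and empty-vector controls show that the staining works, but cannot restore that feature.

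I also wonder whether a short fragment could bind too weakly to become visibly enriched, especially in competition with the native termini of full-length muNS. That is plausible and would limit even a better-designed negative result, but it is secondary here.

I would side with the colleague. Equally diffuse staining is expected whether or not the native terminus is a PDZ-type ligand, so the result shows only that these tagged fragments are not detectably recruited. I would repeat with N-terminal tags, ending the longer fragment exactly at residue 635, and include both the 539–605 deletion and a version with a residue or two appended. Recruitment of only the native-ended fragment would support docking that depends on the free terminus.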